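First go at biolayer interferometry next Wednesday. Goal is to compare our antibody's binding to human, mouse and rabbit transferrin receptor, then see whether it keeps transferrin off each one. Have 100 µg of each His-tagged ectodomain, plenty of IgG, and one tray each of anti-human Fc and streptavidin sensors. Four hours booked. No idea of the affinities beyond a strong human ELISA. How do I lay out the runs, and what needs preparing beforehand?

Use the anti-human Fc sensors for binding, assuming your IgG has a human Fc, and streptavidin sensors carrying transferrin for blocking.

Beforehand, buy biotinylated holo-transferrin, or label it at about 1:1 and desalt. Make one buffer for everything, such as PBS at pH 7.4 with 0.1% BSA and 0.02% Tween 20. Write the methods and fill black plates at 200 µL per well before your slot, and soak sensors for at least ten minutes.

For binding, load IgG at 5 µg/mL to about 0.5 nm, then run a 60 second baseline, 300 second association and 600 second dissociation. Try 200, 67, 22, 7 and 2.5 nM receptor dimer, using roughly 10 µg per species. Include a loaded sensor in buffer and an irrelevant IgG against the top concentration. Run human first, allowing 90 minutes for all three. Report affinities as apparent, because the dimer adds avidity.

For blocking, preincubate 50 nM receptor for 30 minutes at assay temperature with buffer, 500 nM antibody, control IgG or 2 µM unlabeled holo-transferrin as your positive control. Dip transferrin-loaded sensors into these and an antibody-only well. A blocker suppresses binding, while a nonblocker often increases the signal. Allow an hour, leaving time for repeats. If the antibody binds mouse or rabbit receptor slowly and blocks poorly, much of the receptor may still be free, so preincubate longer, then try more antibody.

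Human transferrin generally binds all three receptors, but confirm each receptor-only signal before interpreting blocking. That also shows that any receptor your antibody misses is functional.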